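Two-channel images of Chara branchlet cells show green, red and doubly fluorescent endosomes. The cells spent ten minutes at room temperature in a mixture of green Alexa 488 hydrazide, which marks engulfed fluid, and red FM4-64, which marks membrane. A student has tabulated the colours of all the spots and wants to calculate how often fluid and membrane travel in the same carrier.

A vesicle samples the dyes present at the plasma membrane when it forms, and these can differ from the dyes in the bath. Each must first cross a wall that may retain it according to charge and size.

Suppose green becomes plentiful at time g and red at a later time r, and uptake continues steadily until a still later time T. Ignoring fusion, the share of green vesicles that are also red is (T − r)/(T − g), even with only one pathway. A short pulse can therefore mimic sorting. The share approaches one if no vesicles form until both dyes have arrived. Cold achieves this by reversibly halting endocytosis while allowing diffusion, provided both dyes are present during the cold period.

The procedure follows from this.

1. At least a day beforehand, clear chloroplasts from a 200 by 150 µm patch with three minutes of intense blue light.
2. Cool the cells in artificial fresh water for ten minutes.
3. Hold them on ice for 45 minutes in 2 mM Alexa 488 hydrazide with 10 µM FM4-64. This is the decisive step.
4. Wash in ice-cold dye-free medium, initially for ten minutes, and verify that the cytoplasm has no puncta.
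5. Allow about 40 minutes at room temperature, then image through the patch, scanning quickly enough to keep streaming particles aligned between channels.
6. Calculate double-labelled spots over all green spots for each cell. Keep Pearson's coefficient separate, since it measures whether brightnesses vary together.
7. Compare with warm loading at an equal chase time.

A mismatch that mostly vanishes was probably due to staining or detection. One that remains calls for longer cold loading, until overlap plateaus, and a check of detection limits before sorting is proposed. The wall's role is unproven, and because this comparison changes both duration and temperature, it cannot isolate the cause.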